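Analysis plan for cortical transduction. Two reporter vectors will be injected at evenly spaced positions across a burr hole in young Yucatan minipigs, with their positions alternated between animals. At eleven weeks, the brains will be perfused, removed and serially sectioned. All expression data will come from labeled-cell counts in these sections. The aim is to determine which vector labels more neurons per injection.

The evenly spaced layout is suitable. Lateral sites in young minipigs do end up under bone after 1–3.5 months, which matters when fluorescence is viewed through the reopened hole. These counts come from brains already removed from the skull, so overlying bone cannot hide anything, whatever brought it there.

We will locate each injection in the sections, count labeled neurons blind to vector using one sampling scheme, and compare vectors within animals. A confirmed site without labeled cells will count as zero. Medial and lateral positions will both be used as planned.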